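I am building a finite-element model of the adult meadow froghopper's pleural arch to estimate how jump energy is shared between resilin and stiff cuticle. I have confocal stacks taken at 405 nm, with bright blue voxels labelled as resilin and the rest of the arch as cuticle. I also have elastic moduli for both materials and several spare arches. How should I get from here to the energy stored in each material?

Rebuild the material map first. The arch's chitinous cuticle emits blue light too, so your labels probably give stiff regions rubbery properties, distorting both energies.

Soak the spare arches overnight in Acridine Orange (0.01 mg/ml in PBS, 1% Triton X-100). Define resilin by bright 520–580 nm emission under 488 nm excitation. Define cuticle as whatever else emits at 410–465 nm under 405 nm. Because the dye is not chemically specific, compare it with ultraviolet photographs taken beforehand. Then mesh those labels, apply the load, and sum strain energy within each material.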